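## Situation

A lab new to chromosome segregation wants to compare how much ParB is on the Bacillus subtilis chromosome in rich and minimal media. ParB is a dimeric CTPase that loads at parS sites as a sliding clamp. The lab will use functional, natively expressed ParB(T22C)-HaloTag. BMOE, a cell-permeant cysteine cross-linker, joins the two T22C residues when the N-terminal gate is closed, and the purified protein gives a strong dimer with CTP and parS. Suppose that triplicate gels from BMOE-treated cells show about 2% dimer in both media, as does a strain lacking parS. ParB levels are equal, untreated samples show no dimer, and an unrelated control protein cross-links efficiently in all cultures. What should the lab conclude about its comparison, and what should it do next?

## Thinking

It is tempting to read 2% in both media as equal loading, but look at the strain without parS. It should have essentially no specifically loaded clamps, and it gives the same 2%. So we have detected nothing that depends on parS, and two measurements at background would agree whether the true occupancies were identical or tenfold apart.

Could the chemistry simply have failed? The control protein cross-links in every culture, so poor BMOE entry or wholesale quenching is unlikely. The purified protein shows that these cysteines can be joined, and equal ParB levels rule out an expression difference. None of that shows that this particular pair reports loaded ParB inside a cell.

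Could there really be almost no ParB on the chromosome? That would fit the gel, but the fusion is functional, and I know as background that B. subtilis ParB normally forms bright, parS-dependent foci near the origins. Near absence in both media would be surprising, although function alone might need only a small loaded pool.

What else gives this gel, then? BMOE reports two cysteines in the right geometry, which is different from being on DNA. ParB hydrolyses CTP, and it might spend much of its time on the chromosome with the T22 region apart or mobile, held by other contacts. Alternatively, the cysteines might be blocked in cells, or each capped by a separate BMOE. I cannot choose among these, but any would leave plenty of bound ParB and hardly any dimer. More replicates would only measure that background more precisely.

I am therefore confident that the comparison is unanswered, and I suspect the reporter is missing bound protein. The lab should next label the HaloTag and image live cells in both media alongside the strain lacking parS, measuring the fraction of fluorescence in parS-dependent foci. It should also express that signal per origin, since rich medium raises origin number. Clear foci would expose the cross-linking blind spot and provide the comparison, while diffuse signal would make loading itself the thing to investigate.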